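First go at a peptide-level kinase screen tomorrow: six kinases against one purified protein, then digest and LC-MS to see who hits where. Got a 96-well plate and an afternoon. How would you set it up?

I'd run each kinase separately in triplicate and digest in the plate.

1. Allocate 18 reaction wells, six no-ATP controls and three no-kinase controls with ATP, all processed identically.

2. Use 2 µg substrate and 0.1 µg kinase in 25 µL of 50 mM HEPES pH 7.5, 10 mM MgCl2 and 1 mM DTT, plus any required activators. Avoid detergent.

3. Start with 200 µM ATP, seal and incubate for 30 minutes at 30 °C.

4. Stop with 20 mM EDTA, heat with TCEP and chloroacetamide, cool, and add 1:50 trypsin overnight.

5. Acidify, desalt and inject controls first. Enrich only if phosphopeptides are scarce.

Count only sites whose peak areas reproducibly exceed the controls. Some substrate preparations, even bacterial ones, give sporadic sites without kinase, so check yours in all three no-kinase wells. Search the kinase sequences too. Add a known substrate well per kinase if you can, so negatives are interpretable.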